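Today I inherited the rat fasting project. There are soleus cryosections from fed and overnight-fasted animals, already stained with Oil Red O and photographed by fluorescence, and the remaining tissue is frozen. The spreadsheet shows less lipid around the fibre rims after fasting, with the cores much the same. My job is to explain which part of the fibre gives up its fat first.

Before explaining those spared cores, I need to know that they were spared. Oil Red O weights signal towards the rim and can miss central losses, so uniform depletion could look exactly like this in every rat. The evidence is limited and comes from human muscle, so I will check our own tissue. I will stain fresh sections with BODIPY 493/503, calculate 100 × stained area / region area for rim and core, and test whether fasting affects them differently. Until then, I can report only a change in staining.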